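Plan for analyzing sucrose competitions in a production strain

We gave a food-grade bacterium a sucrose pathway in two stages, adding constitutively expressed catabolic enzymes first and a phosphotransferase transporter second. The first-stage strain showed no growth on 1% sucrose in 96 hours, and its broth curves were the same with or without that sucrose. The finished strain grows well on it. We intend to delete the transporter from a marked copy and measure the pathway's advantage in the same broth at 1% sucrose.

We will delete the transporter as proposed. Such a deletion misleads when another phosphotransferase system carries the sugar to the remaining enzymes, and a pathway-specific enzyme is then the better target. Our first-stage strain already had those enzymes and every native transporter, yet it gained nothing from sucrose at the planned concentration. Four days was long enough to reveal slow use. A bypass is therefore excluded under these conditions.

After verifying the in-frame deletion, we will confirm that the mutant has lost sucrose growth, grows normally on glucose and recovers when the transporter gene is returned. We will then mix it equally with the finished strain in replicate broth cultures, with and without 1% sucrose, and count both at inoculation and harvest.

Each culture's competitive index will be its mutant-to-parent ratio at harvest divided by that at inoculation. An index near one in plain broth will show that the marker and deletion carry little cost. A lower index with sucrose will be reported as the advantage of using it.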